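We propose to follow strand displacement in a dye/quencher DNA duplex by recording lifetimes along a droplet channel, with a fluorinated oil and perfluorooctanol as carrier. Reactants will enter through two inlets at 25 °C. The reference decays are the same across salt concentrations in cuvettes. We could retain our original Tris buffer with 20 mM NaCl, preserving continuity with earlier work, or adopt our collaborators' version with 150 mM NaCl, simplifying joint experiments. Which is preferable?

Reviewer's comment. Either choice rests on evidence gathered before the sample had any liquid boundary. Once a solution is broken into small volumes, that boundary may influence the readout, and may do so differently in solutions that previously looked interchangeable.

There is a close precedent. In perfluorodecalin/perfluorooctanol, a labelled DNA hairpin has distorted decays at low salt, with no hint of trouble in cuvettes, and higher salt corrects them. The interface is the likely culprit, by an unresolved mechanism. For a different construct and oil I can only suspect the same. Still, at 20 mM NaCl you might read an interfacial change as strand displacement, and overestimate or underestimate the rate.

I would take the 150 mM buffer, in both inlets, as a starting point. Run equilibrated reactant and product separately. Each should match its cuvette decay and stay unchanged along the channel. If not, titrate salt upward in both formats, turning to a better-passivating surfactant if that fails. Because salt affects displacement rates themselves, repeat any cuvette kinetics needed for comparison in the final buffer.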